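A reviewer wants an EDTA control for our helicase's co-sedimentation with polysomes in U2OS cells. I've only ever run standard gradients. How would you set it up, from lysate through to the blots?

I'd split one lysate in two, add EDTA to one half and spin both together. EDTA dissociates ribosomes into subunits, so a polysome-bound helicase should leave the heavy fractions along with the ribosomal proteins.

Grow about two 15 cm dishes to 70-80% confluence, treat with 100 µg/mL cycloheximide for five minutes and wash in cold PBS containing it. Lyse in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 1% Triton X-100, 1 mM DTT and cycloheximide, with RNase and protease inhibitors, or keep your usual buffer. Clear at about 16,000 g for 10 minutes and divide into equal A260 amounts. Bring one half to 30 mM EDTA from a pH 8 stock, give the other the same volume of buffer, and leave both on ice for 15 minutes.

Load the control on your standard 10-50% gradient and the treated half on one with 10 mM EDTA replacing the magnesium. Spin in an SW41 at 36,000 rpm for two hours at 4 °C. The polysomes and 80S should collapse into two subunit peaks, which run somewhat slower than normal 40S and 60S because they partly unfold.

Collect matching fractions, including the loading zone, and save a little of each for RNA. Precipitate equal volumes with 10-20% TCA, and wash twice with cold acetone. Dilute the dense fractions first so that the pellets come down properly. Blot for the helicase, eS6 and a large subunit protein such as uL4, with an input lane and identical exposures for both gradients. Check that these markers follow 18S and 28S rRNA, because EDTA can release some ribosomal proteins. Avoid eS10 (RPS10), which can leave the 40S altogether, and uL10 (RPLP0) and uL18 (RPL5), which can at least partly leave the 60S. Keep the tube bottom too, as aggregates collect there. Plot each fraction as a percentage of the total signal, ideally over three replicates.

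If the helicase moves to the top, it could still be a subunit binder that EDTA has stripped off. EDTA also disrupts some other RNPs, so puromycin is the more specific follow-up. Treat cells with 100 µg/mL for 20-30 minutes without cycloheximide. If the helicase stays heavy after EDTA, try a mild RNase digestion to see whether it sits in another large RNA complex or an aggregate.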